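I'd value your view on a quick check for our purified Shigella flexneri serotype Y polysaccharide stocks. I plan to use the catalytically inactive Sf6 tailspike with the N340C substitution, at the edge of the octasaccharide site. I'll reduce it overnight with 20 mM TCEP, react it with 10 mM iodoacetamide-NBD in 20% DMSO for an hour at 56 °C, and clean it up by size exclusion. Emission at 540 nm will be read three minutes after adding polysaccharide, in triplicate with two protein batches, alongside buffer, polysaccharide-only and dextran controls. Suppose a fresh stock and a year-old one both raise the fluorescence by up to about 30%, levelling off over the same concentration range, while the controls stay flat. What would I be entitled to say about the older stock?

Let's draw the binding groove with NBD at its edge. Could the substitution or dye obstruct binding? It could shift the affinity, but severe obstruction would leave us without a saturable response to fresh polysaccharide. We have that response, while dextran and polysaccharide alone give nothing. Both stocks also meet the same modified protein, so a modest affinity change applies to both. The same reasoning reassures us that enough protein survived the warm DMSO labelling.

Now let's draw a long chain beside it, and cut that chain a few times. The groove reads only about two repeats, so most sites survive and we could get much the same curve. Extensive breakdown or chemical damage should shift the curve or change its height, but limited cleavage could pass unnoticed. That restricts what we claim about size without undermining the binding comparison.

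We should also notice which part of the curve carries the information. The 30% plateau mainly reflects a saturated probe, which even a depleted stock could achieve if we added enough. Reaching it over the same concentration range is the stronger evidence, since losing half the sites should roughly double the amount needed.

So we can say that the year-old stock retains Sf6-recognizable O-antigen, with apparent binding activity comparable to the fresh stock within the titration's resolution, provided their concentrations were established independently. That makes it a sound quick check. If your application also requires unchanged chain length, we would add a size-exclusion run of the polysaccharide.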